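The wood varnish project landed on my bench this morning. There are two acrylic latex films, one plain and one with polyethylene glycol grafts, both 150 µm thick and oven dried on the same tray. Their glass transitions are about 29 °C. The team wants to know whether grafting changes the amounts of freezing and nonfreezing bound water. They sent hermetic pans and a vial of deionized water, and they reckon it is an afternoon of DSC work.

Before I can measure water inside these films, it has to get there. If I just pipette it onto dry film and cycle the pan, much of it will probably stay outside and freeze as free water. I could lose anywhere from about a sixth to half of the bound water and see no cold peak in either varnish. So this job needs a week of immersion first.

Today I will record dry masses and put the pieces under excess deionized water at room temperature for seven days, along with extras to weigh daily. The plain film may settle within days, but grafted films can keep gaining well beyond a week. In that case I will present a comparison at a fixed soak time and make no claim of equilibrium.

On day seven, each piece goes into a hermetic pan, and I take total water W as loaded mass minus dry mass. The program runs from −60 to 60 °C at 5 °C/min, with a heat, a cool and a heat to homogenize. I will quantify the cooling after that, since melting lumps both freezable populations together.

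The sharp exotherm near −20 °C gives free water F, and everything around −40 to −50 °C gives freezing bound water B, including both humps if it splits. Each mass is peak heat divided by crystallization enthalpy. Total bound water is then W − F and nonfreezing water is W − F − B, and I will normalize everything to dry polymer mass. I will use 334 J/g and say so, noting that it overstates total bound water because the real figure at −20 °C is nearer 290 J/g.

Finally, bound water should roughly track what the balance shows. A flat trace in the cold region means more soaking before I report none. The week rests on only a few related acrylics, so those checks matter for ours.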